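When does finding little mean that little was there?

Consider a country that bills emergency department deaths as outpatient visits. Heart attack patients who die before admission never enter its inpatient database. Its hospital mortality consequently looks low beside that of a country that includes them, even with identical diagnostic definitions.

Or consider vimentin, a protein that zinc assembles into large bundles. Electron microscopy shows only sparse scraps, probably because bundles fail to cling to the specimen grid through blotting and washing. The mechanisms differ, but each time a particular class seems to drop out before anyone counts.

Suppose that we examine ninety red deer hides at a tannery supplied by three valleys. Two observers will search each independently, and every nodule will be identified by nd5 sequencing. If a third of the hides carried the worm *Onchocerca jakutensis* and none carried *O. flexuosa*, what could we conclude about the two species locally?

Here too, an earlier step controls what can be counted, and may exclude one class.

| Part | Hospitals | Vimentin | Deer |
|---|---|---|---|
| Sorting step | Billing | Grid preparation | Skinning |
| Examined | Inpatients | Adhering material | Hide |
| Missed | Earliest deaths | Probably bundles | Carcass nodules |
| False impression | Lower mortality | Poor assembly | Only one species |

Which species drops out is a fact of anatomy. *O. jakutensis* nodules stick to the hide, while those of *O. flexuosa* generally remain in the fascia covering the back muscles. A second observer cannot find what never reached the tannery.

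**What to report:** *O. jakutensis* was confirmed in a third of hides, while *O. flexuosa* was inadequately sampled and could still be common. Give no upper prevalence limit for it, and make no claim of dominance.

**What would establish composition:** Inspect matched hides and untrimmed carcasses, including the fascia from shoulder blades to sacrum and the thighs, and identify worms from both surfaces.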